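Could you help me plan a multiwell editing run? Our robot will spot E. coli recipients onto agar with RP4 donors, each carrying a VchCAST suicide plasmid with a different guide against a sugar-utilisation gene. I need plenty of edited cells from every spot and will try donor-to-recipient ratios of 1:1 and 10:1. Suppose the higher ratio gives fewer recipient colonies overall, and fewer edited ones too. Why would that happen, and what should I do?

That loss is a known effect of RP4 delivery, and the donor's transfer machinery causes it. Recipients are vulnerable when they have no entry exclusion to stop repeated mating, and ordinary suicide plasmids provide none. Most likely the missing cells are dead, although arrest has not been ruled out for some.

Rebuild the shared construct before cloning your guides. Add trbK, the RP4 exclusion gene, to the transposon cargo, using BBa_J23108 and a ribosome-binding site calculated for 50,000 units with De Novo DNA. The benefit is established for VchCAST in E. coli at ratios up to 10:1. Your edited strains will retain the gene, with possible consequences for growth and further RP4 deliveries.

Pilot one guide in the robot's format, with and without trbK, at each ratio, and add donor-free spots. Give every spot the same recipient input and 5 hours on LB agar at 30°C. After counterselection, count total and edited recipients per spot. If trbK gives more edited cells, run the whole array with it at the most productive ratio.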